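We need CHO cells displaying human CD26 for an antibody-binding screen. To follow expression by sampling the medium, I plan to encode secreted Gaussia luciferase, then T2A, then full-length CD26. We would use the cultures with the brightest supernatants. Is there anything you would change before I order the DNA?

Using a linked reporter as a proxy is standard, but bright medium cannot demonstrate surface CD26. CD26 is a type II membrane protein, and following a secreted protein could nearly eliminate its display while sparing secretion.

Move CD26 to the front, retaining its signal anchor and removing its stop codon. Follow it with T2A and luciferase with its signal peptide, accepting CD26's added tail. This default comes from a single, different pair, so compare both orders with separate plasmids using intact-cell staining and luminescence, and require both signals.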